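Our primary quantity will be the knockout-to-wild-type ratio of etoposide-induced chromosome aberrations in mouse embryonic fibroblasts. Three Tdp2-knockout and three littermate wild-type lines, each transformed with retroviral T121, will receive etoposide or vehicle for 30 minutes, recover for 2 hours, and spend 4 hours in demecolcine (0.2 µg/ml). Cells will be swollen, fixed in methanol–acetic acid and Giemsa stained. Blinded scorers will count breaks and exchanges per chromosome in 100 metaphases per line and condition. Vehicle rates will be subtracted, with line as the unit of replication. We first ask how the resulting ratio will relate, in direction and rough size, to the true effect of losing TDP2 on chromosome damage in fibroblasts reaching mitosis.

Etoposide traps topoisomerase II on cleaved DNA, and TDP2 removes the residual 5′ tyrosyl linkage so that the ends can be joined directly. Without it, breaks persist or are processed by nucleases, favouring visible breaks and exchanges. Metaphases collected two to six hours after treatment will come mainly from cells exposed in G2 or late S phase.

T121 is a fragment of SV40 large T antigen that inactivates the Rb family but lacks the p53-binding region. We considered whether this disturbance of cell-cycle control could itself create the difference. To do so, it would have to alter the etoposide response consistently more in one genotype. Both receive the same construct, however, and its main action is at the G1/S transition, which the scored cells had already passed when treated. Vehicle subtraction removes background breakage due to transformation, and three independent lines per genotype make a chance peculiarity of one line an unlikely explanation.

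We therefore expect the ratio to reflect the true effect of TDP2 loss in fibroblasts reaching mitosis, in both direction and approximate size. It should lie above one, plausibly around twofold to a few-fold as a rough estimate, with precision set mainly by variation between lines. A consistent excess in the knockouts will be read as evidence that TDP2 protects chromosomes from topoisomerase II damage.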